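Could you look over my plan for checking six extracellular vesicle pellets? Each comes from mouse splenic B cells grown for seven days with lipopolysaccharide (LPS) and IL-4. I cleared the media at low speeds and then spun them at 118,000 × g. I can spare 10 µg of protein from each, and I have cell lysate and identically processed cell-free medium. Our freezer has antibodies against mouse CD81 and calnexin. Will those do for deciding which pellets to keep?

Yes, go ahead with CD81 and calnexin. CD81 is a poor choice when splenic B cells have spent the week in IL-4 alone, because their vesicles blot reliably for CD9 but not for CD81 or CD63. All your cultures received LPS, and with LPS present you can expect a strong CD81 band. There is no need to buy another antibody.

Confirm that your antibody works on a pilot sample, as you would for any new blot. Then run 10 µg of each pellet in non-reducing SDS buffer, with lanes for the lysate and the processed medium. Stain with Ponceau to see that loading and transfer were even. Divide the membrane at roughly 50 kDa, and incubate the bottom with anti-CD81 and the top with anti-calnexin.

Keep pellets that show clear CD81 above the medium background and nothing at the calnexin position, near 90 kDa. The lysate must show calnexin for that absence to count. If a pellet lacks CD81 while a known positive sample works, treat it as a suspect preparation.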